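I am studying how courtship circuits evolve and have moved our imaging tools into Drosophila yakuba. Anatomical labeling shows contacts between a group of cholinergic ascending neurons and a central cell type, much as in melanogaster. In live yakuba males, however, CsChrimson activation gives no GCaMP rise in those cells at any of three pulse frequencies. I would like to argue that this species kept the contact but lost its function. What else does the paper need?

It needs a test with inhibition blocked. An intact brain can suppress a working pathway at every frequency you try, which would look just like evolutionary loss.

1. Focus on the dendrites at the contact, since axonal signals may be ambiguous. Record in carbogenated saline during four 5 s trains of 10 ms pulses at 40 Hz, 20 s apart.

2. Apply 150 µM picrotoxin with 50 µM CGP54626 for 15 minutes, then repeat the trains in that bath. Also test the mixture with picrotoxin at 300 µM.

3. Treat males lacking retinal identically. These blockers release spontaneous activity, so count only events tied to the light and absent from controls.

4. Run both species this way, compare per-fly averages, and present the saline data alongside.

The doses rest on a single connection and may need adjusting for yakuba. Increased spontaneous activity is a useful sign that they are acting. If a response emerges, the pathway still functions, although it could be indirect. If none does, loss of function remains possible but unproven.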